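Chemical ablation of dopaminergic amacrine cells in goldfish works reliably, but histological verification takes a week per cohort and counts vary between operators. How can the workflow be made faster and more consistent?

I'd switch to tyrosine hydroxylase (TH) whole mounts with automated counting. The cells are large and sparse, so you can skip sectioning and finish in about three days.

- On day one, dark-adapt the fish to ease pigment epithelium removal, isolate the retinas and fix for an hour in 4% paraformaldehyde. Remove the vitreous thoroughly, since it causes patchy staining that mimics ablation. Block, then incubate overnight in anti-TH, starting at 1:500 with 0.5% Triton.
- On day two, wash, apply secondary for three hours and mount. Include a vehicle-injected retina in every batch.
- On day three, tile shallow stacks at 10x and count in Fiji or QuPath with fixed size and background-relative intensity criteria. Counting whole retinas removes field selection as a source of disagreement.

Validate once against two blinded counters on about ten retinas, including partial lesions, aiming for agreement within 10%. Set the pass criterion beforehand, such as 90% loss, and keep fish size and the post-injection interval constant, because density changes with growth and new cells appear at the margin.

If overnight staining is uneven, extend the primary to 48 hours. If you only need to confirm depletion and have HPLC with electrochemical detection nearby, retinal dopamine takes a day, though it won't prove the cells died.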